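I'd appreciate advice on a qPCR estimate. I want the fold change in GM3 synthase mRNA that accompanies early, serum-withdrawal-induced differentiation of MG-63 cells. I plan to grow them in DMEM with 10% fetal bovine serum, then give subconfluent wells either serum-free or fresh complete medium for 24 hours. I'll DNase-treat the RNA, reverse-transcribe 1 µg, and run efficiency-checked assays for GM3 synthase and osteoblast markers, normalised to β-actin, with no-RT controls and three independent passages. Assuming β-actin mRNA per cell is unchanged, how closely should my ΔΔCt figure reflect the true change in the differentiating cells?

An MG-63 cell moved into serum-free DMEM loses growth factor signalling within minutes, but keeps its glucose, amino acids and attachment to the matrix it has laid down. Over the following hours it slows its cycle and begins changing its transcription. The first concern is whether it is dying by harvest. This line generally tolerates a day without serum, and the few cells that detach are mostly removed with the medium. If roughly 5% of the harvested RNA came from dying cells with no target transcript, the estimate would shift by less than 0.1 cycle. Serious distortion would require extensive death, which is unlikely at 24 hours and would be visible under the microscope.

The control cell meanwhile receives a pulse of fresh serum. Its immediate-early response largely subsides within hours, so by harvest it is an ordinary proliferating cell, provided the well remains subconfluent. It may contain more total RNA than its starved counterpart, meaning that 1 µg represents different cell numbers. With β-actin mRNA per cell constant, normalisation cancels that difference. Direct lysis in the well preserves both states.

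The ΔΔCt figure should therefore closely reflect the average per-cell change, within ordinary qPCR uncertainty of roughly 0.3 to 0.5 cycle, or about 20 to 40% in fold change. It can be reported as the change after 24 hours of serum withdrawal relative to serum-fed cells, accompanying early differentiation if the osteoblast markers rise as expected.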